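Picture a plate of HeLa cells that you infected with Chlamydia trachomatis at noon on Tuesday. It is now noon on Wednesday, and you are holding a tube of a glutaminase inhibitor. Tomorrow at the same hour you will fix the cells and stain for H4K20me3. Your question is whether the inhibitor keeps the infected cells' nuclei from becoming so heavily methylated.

Most of you would swap in fresh medium with inhibitor or solvent, and that meal alone would dim tomorrow's signal. Your comparison stays honest, but part of the phenotype disappears without warning. So keep Tuesday's medium. Take out about 100 microliters, stir in your stock or solvent, and give it back to the same well. Above all, leave some infected wells entirely alone. This way of dosing is sensible but not directly proven, and those wells are your check. If the solvent wells are dimmer, your dosing has cost you signal.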